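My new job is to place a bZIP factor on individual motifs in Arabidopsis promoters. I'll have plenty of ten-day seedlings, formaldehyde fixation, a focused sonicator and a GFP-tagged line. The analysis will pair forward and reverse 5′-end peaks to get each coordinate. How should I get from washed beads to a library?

My coordinates will come entirely from where molecules end, so I need to ask which step creates those ends. Breaks made before selection flank the thing selected. Cuts made afterwards needn't, if the severed pieces are carried along.

That makes me wary of on-bead Tn5, tempting as it is to cut nearer the protein. It probably keeps severed pieces attached, letting DNA without the crosslink survive washing. Forward ends would then turn up to the right of my sites and reverse ends to the left, and I might pair the wrong peaks and pick the wrong motif.

For the few yeast factors examined, tagmentation does mix the strands, favours longer inserts and locates sites less well than ligation. In plants I can only suspect it, but I have no shortage of material to justify the risk. I'll shear short, elute, reverse crosslinks, purify, end-repair, A-tail and ligate adapters to the sonicated ends. In a pilot, I'll subtract background around strong, isolated motifs and calculate the fraction of ends on their expected side. It should approach 1, whereas 0.5 would mean complete mixing.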